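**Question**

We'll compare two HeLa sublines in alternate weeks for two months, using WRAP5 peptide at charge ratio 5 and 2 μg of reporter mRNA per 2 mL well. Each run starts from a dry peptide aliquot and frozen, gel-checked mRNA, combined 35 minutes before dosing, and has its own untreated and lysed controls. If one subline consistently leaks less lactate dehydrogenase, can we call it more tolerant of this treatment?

**Best answer**

Most people would worry about mRNA decay, but your gel checks cover that.

The subtler concern is a long project using ingredients that can act while they wait, as the enzyme ACE2 probably does when it trims off its own purification tag during culture. Such drift needs the interacting parts to spend time together. WRAP5 and mRNA stored mixed at 4 °C for 30–90 days appear much gentler than fresh particles while still expressing well, so particle age could pass for cell tolerance.

Your ingredients wait apart, however, and every mixture is 35 minutes old. There is no stored batch to mellow. Go ahead, express each reading as 100 × (treated − untreated) ÷ (lysed − untreated), and take a consistent difference as evidence that one subline tolerates the treatment better.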